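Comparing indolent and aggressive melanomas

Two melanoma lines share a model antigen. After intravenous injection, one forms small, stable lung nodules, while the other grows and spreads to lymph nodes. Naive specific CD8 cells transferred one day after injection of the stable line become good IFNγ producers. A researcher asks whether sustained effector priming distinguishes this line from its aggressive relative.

That early success probably comes from the injection and says little about established nodules. Transfer again a week after seeding each line, with unchallenged controls. Measure CD69 after 24 hours and peptide-stimulated IFNγ in parallel mice after five days, checking by quantitative PCR that nodes remain tumor-free through harvest. Expect both lines to induce CD69 but little IFNγ. Antigen is then sufficient, and differentiation stalls without either nodal invasion or progressive growth. Because published findings conflict, confirm this with the lines and antigen at hand.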